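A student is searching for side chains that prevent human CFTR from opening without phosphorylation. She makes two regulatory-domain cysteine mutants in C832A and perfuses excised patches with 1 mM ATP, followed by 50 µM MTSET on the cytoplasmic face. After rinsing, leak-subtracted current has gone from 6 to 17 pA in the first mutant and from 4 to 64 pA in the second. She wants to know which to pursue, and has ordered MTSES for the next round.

Record the C832A parent under the same protocol before interpreting either mutant.

**Question 1. Why is a lasting increase insufficient?**

MTSET can double or triple the parent's own current, whether or not PKA has acted, and the increase before PKA outlasts rinsing. Persistence therefore cannot tie an effect to the introduced cysteine. The evidence is limited and varies among laboratories, so she must measure the background herself.

**Question 2. Which mutant looks promising?**

Calculate F = I(after MTSET)/I(ATP alone). The first gives about 2.8, which the background could explain entirely. The second gives 16, within the rough ten- to twentyfold range of responsive sites. It qualifies if replicate values significantly exceed the parent's. Because small baselines make F noisy, she should finish each recording with 75 nM PKA and also report A = I(after MTSET)/I(after PKA).

**Question 3. Should the next round go ahead?**

She should avoid MTSES here. At only 50 µM it can shut down much of the parent's current for good, which she can confirm on parent patches. A separately validated glutamate substitution could test negative charge instead.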